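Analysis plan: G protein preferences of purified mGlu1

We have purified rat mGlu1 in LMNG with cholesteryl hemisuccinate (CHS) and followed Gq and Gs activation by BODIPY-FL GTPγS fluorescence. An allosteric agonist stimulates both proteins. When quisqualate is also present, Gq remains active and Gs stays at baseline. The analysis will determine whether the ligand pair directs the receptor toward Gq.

The deciding comparison will be made in lipid. Detergent, even with CHS, can remove one G protein response under one ligand condition while sparing the rest, so the surviving Gq signal does not validate the Gs result.

We will divide one preparation between LMNG/CHS and 12% DMPC:CHAPSO (2.8:1) bicelles. In each, both G proteins will be tested with vehicle, quisqualate, allosteric agonist and the pair, at saturating concentrations. Assays will run well below the temperature that destroys half of radioligand binding in 30 minutes. Dunnett's test will compare each treatment with vehicle in its own environment.

The same treatments will be applied to cells expressing full-length receptor and a glutamate transporter, with IP1 reporting Gq and cAMP reporting Gs.

If bicelles restore Gs activation by the pair, we will report an environment-dependent loss. If the loss holds in bicelles and cells, we will report support for ligand-directed selectivity. Evidence for this detergent effect is narrow, so we assume neither outcome. Interim reports will name the detergent and state that testing in lipid is pending.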